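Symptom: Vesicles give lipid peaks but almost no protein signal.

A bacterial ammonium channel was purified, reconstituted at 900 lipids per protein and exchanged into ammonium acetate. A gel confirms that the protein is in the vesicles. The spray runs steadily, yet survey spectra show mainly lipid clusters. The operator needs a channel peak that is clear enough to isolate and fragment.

Add a strong supercharger, such as 0.1% 3-nitrobenzyl alcohol, and keep the buffer free of glycerol as usual. Reacquire at the same settings and look for a resolved charge series at the channel's mass.

This routine fix needs rethinking when vesicles come directly from cell membranes. With just a few dozen lipids around each protein, those clump easily, and 5% glycerol can provide sufficient charging while steadying the spray. This sample was reconstituted with 900, so its proteins are uncrowded and have abundant lipid to shed. The ordinary liposome recipe applies.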